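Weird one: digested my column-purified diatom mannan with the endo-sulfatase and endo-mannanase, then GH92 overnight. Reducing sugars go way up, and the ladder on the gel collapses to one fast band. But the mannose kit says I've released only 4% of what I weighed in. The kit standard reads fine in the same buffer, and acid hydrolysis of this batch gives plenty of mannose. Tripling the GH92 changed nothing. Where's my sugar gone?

Your sugar is most likely still in the tube as mannose-6-sulfate, that fast band. It's the normal main product of these three enzymes, because the endo-sulfatase leaves many sulfates in place and GH92 releases the mannose with its sulfate attached. More GH92 therefore won't help. The product counts as reducing sugar, but the kit only sees free, unsulfated mannose. Acid removes the sulfate too.

Add an exo-acting mannose-6-sulfate sulfatase, ideally from the same gene cluster, to one aliquot and rerun the kit. A jump in mannose confirms it. Without that enzyme, use LC-MS to check for the sulfated monomer or a resistant fragment, and quantify by acid hydrolysis, or by reducing sugars against a digested pure mannan standard.

Also calculate yield against acid-released mannose, since sulfate, counterions and water inflate the weighed mass, though they won't explain 4% alone.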